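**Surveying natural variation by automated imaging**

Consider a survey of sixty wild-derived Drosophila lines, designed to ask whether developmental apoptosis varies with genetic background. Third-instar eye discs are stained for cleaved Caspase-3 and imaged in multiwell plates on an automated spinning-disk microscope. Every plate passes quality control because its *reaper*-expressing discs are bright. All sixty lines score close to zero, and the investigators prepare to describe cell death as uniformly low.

The quality-control wells contain only induced death. Caspase-3 staining can detect this while missing normal apoptosis, and automation repeats that bias across every line.

Before interpreting the survey, stain unmanipulated discs from several lines with anti-cleaved Dcp-1 (1:200) and phalloidin. Using constant settings and threshold, divide positive pixels by total pixels in the eye field anterior to the furrow. A band of dying progenitors may emerge there. Because the evidence is sparse and laboratories obtain conflicting results, this local check is essential, although even a second negative cannot exclude death.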